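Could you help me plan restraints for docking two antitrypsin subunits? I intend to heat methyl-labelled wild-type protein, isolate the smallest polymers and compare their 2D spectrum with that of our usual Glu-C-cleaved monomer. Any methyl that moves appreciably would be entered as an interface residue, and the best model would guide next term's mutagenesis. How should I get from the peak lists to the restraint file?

Replace the monomer before you write any restraints. Against your usual sample, two patches near the base of sheet A will move by as much as a few tenths of a ppm, and the docking will build an interface around them. Those differences belong to Glu-C's P5–P4 cut. They essentially vanish when the monomer is opened at P1–P1′ with chymotrypsin, so you could spend a term mutating a false contact.

Mix one mole of bovine chymotrypsin per 1.5 moles of antitrypsin, leave it overnight at 37 °C and stop it with protease inhibitors. Label a generous batch, because part will be trapped as covalent complex. Separate the cleaved monomer from complex and intact protein by anion exchange, running 0–1 M NaCl in 20 mM Tris, pH 8.0. Then collect both spectra at 328 K in identical buffer.

Expect a nearly perfect overlay, which may leave little to dock with. Consider only the surviving differences as candidate restraints, and if there are none, base the model on other structural data.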